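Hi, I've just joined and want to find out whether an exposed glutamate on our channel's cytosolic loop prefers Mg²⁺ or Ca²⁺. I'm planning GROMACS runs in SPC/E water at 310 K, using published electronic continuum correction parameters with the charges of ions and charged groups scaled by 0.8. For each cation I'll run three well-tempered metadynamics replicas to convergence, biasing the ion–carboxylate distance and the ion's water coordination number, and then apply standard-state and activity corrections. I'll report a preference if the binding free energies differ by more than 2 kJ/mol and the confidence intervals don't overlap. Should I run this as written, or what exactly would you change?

The first thing I'd worry about with magnesium is its hydration shell, which exchanges water on a microsecond timescale. Biasing distance alone could leave it trapped, but you also bias water coordination and require convergence across three replicas, so that is covered. Full-charge models tend to overbind divalent ions to carboxylates, and your charge scaling addresses that. Standard-state and activity corrections should largely cancel between two equally charged ions treated alike, so they are unlikely to create a preference.

What doesn't necessarily cancel is the error in each ion's parameters. Magnesium tends to bind through one oxygen or an intervening water, whereas calcium more readily makes direct contact with both oxygens. The balance depends on ion size, dehydration cost and local polarization, which uniform scaling captures only approximately. Published parameters can describe each ion reasonably well and still misplace their difference by a few kJ/mol.

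That matters here because a lone, exposed carboxylate binds both ions weakly and with similar affinity. At 310 K, your 2 kJ/mol threshold is only about a twofold difference. All your replicas share the same force field, so they could give tight, separated intervals around a preference that belongs to the model. Longer runs would not expose it.

Acetate offers an inexpensive way to measure that bias, since it has the same binding group and experimentally known association constants. Comparing simulated and measured selectivity there estimates how much of your loop's result comes from the parameters.

Keep the sampling design, but add acetate runs for both ions with the identical protocol. Subtract their selectivity error against experiment, at matched temperature and ionic strength, from your loop result. Report a preference only if the corrected difference passes your criteria with the calibration uncertainty included. Bias in these parameters is an unproven risk, but I'm fairly sure your current rule cannot exclude it.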